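In a stained slice of brain, places where nerve fibres splay apart tend to hold less myelin. Relate an MRI signal to splaying alone, and the missing myelin comes along uninvited, so the analysis can confidently name the wrong tissue change. The difficulty is general: a number that responds to two things cannot say which of them differs.

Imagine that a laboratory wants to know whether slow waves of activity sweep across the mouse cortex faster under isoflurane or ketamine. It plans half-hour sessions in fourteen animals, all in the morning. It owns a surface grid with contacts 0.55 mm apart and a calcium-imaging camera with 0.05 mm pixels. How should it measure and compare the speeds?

Speed has to be inferred from delays between sampled points, and those delays also respond to two things: how quickly a front moves, and how much it wanders. With widely separated points, delays running in different directions probably offset each other. Little net delay then reads as rapid travel.

Wandering is this experiment's uninvited companion. The evidence is still slim, but isoflurane waves are the more irregular, and coarse sampling can lift them past ketamine waves that are faster at fine resolution. Treating both groups identically does not make the error equal.

The MRI analyst can enter both tissue properties into one regression. The grid offers no such escape, because the sampling that speeds waves up also makes them look straight. The laboratory should start with the camera, recording under both drugs at the intended doses. It should then coarsen the movies step by step from 0.05 to 0.55 mm, find the waves anew at every step, and chart speed and planarity against spacing. A lead that lasts toward the finest spacing can be trusted, while crossing curves should be reported as a ranking that changes with scale.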